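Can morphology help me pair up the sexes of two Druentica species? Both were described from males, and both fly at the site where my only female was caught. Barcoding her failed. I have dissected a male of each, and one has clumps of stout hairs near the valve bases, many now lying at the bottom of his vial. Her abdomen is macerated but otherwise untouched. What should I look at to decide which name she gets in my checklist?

Those hairs in the vial suggest deciduous setae, which males apparently leave in pouches beside the female's papillae anales. Routine extension can dislodge most of that load, discarding your clue.

Keep her terminalia retracted, unbrushed and unflushed until you have examined and photographed both surfaces under fluid. Using tools that never touched the males, extend gradually, keep whatever emerges from each side, and photograph again. Compare setal length, thickness and shape against both males and her own vestiture. Evidence for such transfer is slim, and a match cannot by itself establish conspecificity.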